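Dear colleague,

How far would you trust a targeting tool beyond the conditions where it earned its name? Deleting the gene Atoh1 with a driver for Paneth cells, one secretory type in the gut, removes those cells in young mice. Older mice lose other secretory types across the small intestine, possibly because occasional stem cells are altered too. Selectivity shown in one setting need not hold in the next, which brings me to your proposal.

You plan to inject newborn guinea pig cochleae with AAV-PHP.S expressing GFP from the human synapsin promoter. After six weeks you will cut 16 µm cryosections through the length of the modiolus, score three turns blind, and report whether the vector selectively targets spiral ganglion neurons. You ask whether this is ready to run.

You too are carrying a tool into new territory, where unexamined cells may respond to it. For the gut driver the change was age, and for your promoter it is organ and species, though the mechanisms needn't be alike. Your bystanders are the inner hair cells. Thin sections cross their row and catch only a few per turn, so you could declare selectivity having barely looked.

In gerbils injected as newborns, this promoter and capsid label most inner hair cells as well as neurons. I can only suspect the same of guinea pigs. In the gut, extra stains reveal the problem, but you also need a different cut. Decalcify in 0.12 M EDTA until the bone is soft (seven days suits gerbils, but guinea pigs may need longer), then take 220 µm vibratome sections perpendicular to the modiolus. Keep one per turn containing the hair cell row and its neurons, stain for GFP, calretinin and parvalbumin, and report the positive fraction of each population.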